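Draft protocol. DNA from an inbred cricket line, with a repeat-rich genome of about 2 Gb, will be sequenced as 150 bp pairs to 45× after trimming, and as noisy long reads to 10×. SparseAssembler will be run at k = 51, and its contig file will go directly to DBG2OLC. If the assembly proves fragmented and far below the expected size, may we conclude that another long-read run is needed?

Comments. Not from that result alone. The draft lets everything produced by one stage serve as evidence of overlap in the next. When some of that evidence fits many locations, or none, adding it can obscure the right connections.

DBG2OLC pairs long reads by the contigs they share. The deepest contigs probably merge several repeat copies, the shallowest are often errors, and the smallest offer few informative k-mers. Your assembly may thus understate what the existing reads can do, prompting a needless purchase.

Removing such contigs can raise both N50 and total length, even at a cost of most contigs and around 40% of their bases. Support is limited to one inbred species, and repeats will remain incomplete, so amend the protocol as follows.

1. Plot each contig's depth against its length, and locate the single-copy band formed by the long contigs. Expect a k-mer depth near 45 × 100/150, or 30.
2. Retain contigs longer than about 300 bp with depths of roughly 15 to 45, adjusting from the plot.
3. Assemble filtered and unfiltered sets with identical settings, using `LD 0` for each.
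4. Compare N50, total length, BUSCO recovery and short-read mapping before ordering more sequencing.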